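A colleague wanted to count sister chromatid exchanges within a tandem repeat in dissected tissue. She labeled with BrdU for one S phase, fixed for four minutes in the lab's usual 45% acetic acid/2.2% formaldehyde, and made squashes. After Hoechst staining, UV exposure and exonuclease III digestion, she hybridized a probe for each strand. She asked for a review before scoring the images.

Remake the slides before counting. Even four minutes in 45% acetic acid can give BrdU-independent signal, probably because acid-induced breaks let the exonuclease digest either strand. Signal on the wrong sister could imitate or hide an exchange. Fix for 4–5 minutes in 13% acetic acid/4% formaldehyde instead, and take unlabeled tissue through every step. It should be essentially blank. This recipe comes from experience with fly testes, so if your control still lights up, try less acid while checking that the spreads stay readable.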